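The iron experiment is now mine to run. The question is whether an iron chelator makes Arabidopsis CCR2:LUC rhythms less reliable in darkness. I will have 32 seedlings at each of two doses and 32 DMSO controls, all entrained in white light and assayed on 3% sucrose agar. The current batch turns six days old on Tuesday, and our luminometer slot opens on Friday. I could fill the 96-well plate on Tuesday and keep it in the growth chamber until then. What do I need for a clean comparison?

The gap from Tuesday to Friday is the main thing to fix. In this system, one to three extra light/dark cycles in the wells leave the rhythms in darkness progressively more damped and less precise. With three, I should expect phase to be about three hours late and around a quarter of the seedlings to fail fitting, even without chelator. All groups would share the wait, but I would be trying to detect damage against controls that were already deteriorating.

Could I keep this batch on its growth plates until Friday? The seedlings would then be nine days old, and age could be what causes the deterioration, so that is not a dependable way out. Salicylic acid at 0.5 to 1 mM counters the decline, but it can shorten period, and at 1 mM it advances phase and causes chlorosis. I don't want that in an iron experiment. A new sowing is cheap.

My procedure will be as follows:

1. I will raise a single batch on growth plates at 22°C, in 12 h light/12 h dark under 100 μmol m^-2 s^-1 white light.
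2. In the second half of day six, I will move seedlings into wells of 3% sucrose agar with chelator or DMSO, supplying luciferin as usual. All groups will then match in age and time in the wells.
3. I will record from that dusk, in darkness at 21°C.
4. I will estimate period and relative amplitude error (RAE) by FFT-NLLS. Higher RAE means a less reliable rhythm.
5. I will assign failed fits an RAE of 1 and average over all 32 seedlings per group. Otherwise, the seedlings worst affected by the chelator would drop out of its score.
6. I will report that mean beside the fitted-only mean and the percentage of failures.

I am releasing Tuesday's batch for other work and moving the booking to the following Friday. I will sow for six-day-old seedlings on that date, load them that afternoon and start at dusk.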